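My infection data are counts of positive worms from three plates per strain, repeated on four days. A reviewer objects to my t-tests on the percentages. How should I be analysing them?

Use a binomial mixed model (mixed-effects logistic regression) on the counts. Percentages discard how many worms were scored, their variance changes near 0 and 100%, and t-tests on plates ignore the fact that plates from the same day are related.

1. Arrange the data with one row per plate, giving strain, day, a unique plate ID, and the numbers positive and negative.

2. Fit the model in R with lme4: `m <- glmer(cbind(pos, neg) ~ strain + day + (1|day:strain) + (1|plate), family = binomial, data = d)`. Make day a factor. I would treat it as fixed because four days give a poor variance estimate, although `(1|day)` is also defensible. The day:strain term lets strain differences vary between repeats, and the plate term absorbs extra variation among plates.

3. Check the fit with DHARMa. A singular fit usually means that one variance is estimated as zero, which is common with this much data and rarely a problem.

4. Test strain overall with a likelihood ratio test against the model without it. Then use emmeans for your planned comparisons, with Dunnett adjustment against a control or Tukey for all pairs.

5. Report estimated proportions and odds ratios with 95% confidence intervals, plus the numbers of worms, plates and days. Plot every plate, coloured by day, so readers can see whether the effect repeats.

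With only four days, the model's p-values can be somewhat optimistic. As a check, pool the plates for each strain within each day, take the empirical logit, log((pos + 0.5)/(neg + 0.5)), and run an ANOVA with strain and day as factors. For two strains, this is a paired t-test with four pairs. It is also a sound fallback if the model won't converge.

If a strain is entirely negative or entirely positive, ordinary estimates become unstable, so use weakly informative priors in blme or brms. Avoid pooling all the worms into a Fisher's or chi-squared test, which would treat them as independent replicates.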